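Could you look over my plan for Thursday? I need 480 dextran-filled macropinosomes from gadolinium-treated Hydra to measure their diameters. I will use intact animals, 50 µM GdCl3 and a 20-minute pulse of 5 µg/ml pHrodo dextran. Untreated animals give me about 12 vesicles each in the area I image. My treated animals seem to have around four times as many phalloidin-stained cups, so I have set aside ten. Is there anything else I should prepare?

Set aside 40 animals, which is 480 divided by your untreated yield of 12. Although this treatment makes cups much more abundant, it produces no detectable rise in filled macropinosomes with your pulse. A cup that persists or collapses still stains with phalloidin, so ten animals would probably supply only about 120 vesicles. Uptake has been examined too narrowly to rule out a small benefit. Run untreated animals alongside your first batch and compare vesicles after washing. Keep to 40 unless independent preparations confirm that treated animals really yield more.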